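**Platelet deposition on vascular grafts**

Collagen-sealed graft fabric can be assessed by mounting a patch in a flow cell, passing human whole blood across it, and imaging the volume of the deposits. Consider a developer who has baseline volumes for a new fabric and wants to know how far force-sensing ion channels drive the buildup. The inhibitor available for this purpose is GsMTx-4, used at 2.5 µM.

Deposits grow partly through P2X1, an ATP-gated channel whose calcium signal falls by about two fifths at this inhibitor concentration. A vehicle comparison therefore risks crediting ATP signalling to force sensing. Instead, add 1 µM NF449 to two portions of the same blood, having verified that it fully blocks P2X1, and add GsMTx-4 to only one. Divide the volume with both drugs by that with NF449 alone, and subtract from one. This gives the fraction sensitive to GsMTx-4 when P2X1 cannot contribute. The role of P2X1 may vary between surfaces, so check NF449 against vehicle too.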